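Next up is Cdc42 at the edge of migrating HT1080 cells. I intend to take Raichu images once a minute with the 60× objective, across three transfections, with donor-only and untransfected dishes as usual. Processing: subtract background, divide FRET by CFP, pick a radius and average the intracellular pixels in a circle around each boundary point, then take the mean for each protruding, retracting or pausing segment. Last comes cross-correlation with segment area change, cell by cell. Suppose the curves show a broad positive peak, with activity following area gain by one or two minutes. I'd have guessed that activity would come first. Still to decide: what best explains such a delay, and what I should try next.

The best working explanation is feedback, in which protrusion itself promotes Cdc42 activation. I should next add latrunculin or cytochalasin during imaging, with a vehicle control, and see whether edge activity falls when movement stops.

An advancing edge builds actin and new adhesions, which can recruit exchange factors over roughly a minute or two. Cdc42 could then sustain a protrusion that it did not start. A small, early pool could still be the trigger, since the correlation reflects the bulk of the signal.

Could my choice of radius explain the delay? A small circle adds noise, which lowers the peak, while a large one blends neighbouring regions, which mainly broadens it. Both average within a single frame. To reverse the order, the circle would have to swamp an early edge signal with a later one from deeper inside, which is unlikely if I keep it within the lamellipodium. I'll fix one such radius for all cells.

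Loss of the activity pulses after arrest would support feedback, whereas continued pulsing would point to a shared upstream input.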